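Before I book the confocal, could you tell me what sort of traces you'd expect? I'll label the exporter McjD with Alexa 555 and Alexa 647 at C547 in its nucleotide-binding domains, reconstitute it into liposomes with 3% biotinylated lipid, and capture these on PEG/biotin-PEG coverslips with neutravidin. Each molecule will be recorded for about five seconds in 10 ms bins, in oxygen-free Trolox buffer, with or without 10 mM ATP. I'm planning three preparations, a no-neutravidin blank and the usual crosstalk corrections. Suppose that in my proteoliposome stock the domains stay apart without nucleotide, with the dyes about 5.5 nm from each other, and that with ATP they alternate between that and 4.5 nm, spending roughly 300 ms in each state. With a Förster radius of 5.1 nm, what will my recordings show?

I first convert the distances using E = 1/[1 + (r/R0)^6], which gives about 0.39 at 5.5 nm and 0.68 at 4.5 nm. A 300 ms dwell spans 30 bins, and only about 3% of exponentially distributed dwells would be shorter than one bin, so the states should be well resolved.

Could immobilisation restrict the movement? The protein would need substantial contact with the surface, but the tether runs through lipids, the transporter remains in its bilayer, and PEG suppresses adsorption. I would expect it to behave as it does in your stock.

I also consider which spots will be informative. Random labelling gives at most about half the dimers one donor and one acceptor, and any domains facing the lumen of a sealed liposome will not see added ATP. These effects reduce the number of switching traces without moving their two levels, so I would select spots with a single dye pair.

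Without ATP, I expect flat, noisy traces near 0.4. With ATP, responding molecules should step between about 0.4 and 0.7, with donor and acceptor intensities changing in opposite directions. Dwells will be irregular, averaging roughly 300 ms, giving around 16 or 17 transitions, or eight round trips, in five seconds unless a dye bleaches first. Their histogram should show two peaks of similar area, with any ATP-inaccessible molecules adding to the lower one.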